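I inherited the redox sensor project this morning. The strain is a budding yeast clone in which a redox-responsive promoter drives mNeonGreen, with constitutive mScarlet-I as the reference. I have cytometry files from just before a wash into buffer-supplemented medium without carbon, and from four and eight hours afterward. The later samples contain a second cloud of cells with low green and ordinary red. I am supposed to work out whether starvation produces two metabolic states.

Clouds like this can arise when glucose disappears and only some cells turn strongly acidic. Their mNeonGreen dims, their mScarlet-I keeps shining, and the ratio drops with no change at the promoter. I need to rule that out before saying anything about redox.

I would have expected both colors to fade together from the usual pKa tables, but the values reported in yeast are around 5.4 for green and 4.0 for red. Putting pH 5 into 1 / (1 + 10^(pKa − pH)) leaves roughly 30% and 90% of their fluorescence. That is only a rough prediction, but it is enough to make my second cloud. Dividing by a control median would move both clouds together, and exchanging the colors would just flip the error.

So the main job is to put mScarlet-I behind the sensor promoter and use red height over forward-scatter height, FSC-H, as my readout. I will challenge the rebuilt sensor with a known stimulus, since a new fluorophore could alter its behavior. I will also discard doublets and budding cells before dividing. Size is an imperfect stand-in for expression capacity, which I should say in the write-up.

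Constitutive strains for each protein need to go through the same wash. I want to see red rising with FSC-H and a single red/FSC-H peak. If constitutive green splits too, the inherited files are no evidence for two redox states.

To see pH directly, I will add pHluorin2 to the red sensor strain, leaving out mNeonGreen because the signals overlap. Green emission under violet excitation divided by that under blue will be lower in acidic cells. At four and eight hours, I will fit a mixture of two Gaussians to this signal and compare red/FSC-H across the groups.

Only a difference that survives this deserves a metabolic explanation, and even then their unequal growth could contribute.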